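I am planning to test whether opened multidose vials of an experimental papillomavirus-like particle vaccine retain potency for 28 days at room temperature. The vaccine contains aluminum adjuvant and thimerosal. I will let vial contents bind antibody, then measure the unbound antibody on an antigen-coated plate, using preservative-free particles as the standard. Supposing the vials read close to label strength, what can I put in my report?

The natural move is to quote potency straight from that standard. However, thimerosal lowers maximum signal and changes slope in comparable poliovirus-like particle assays, and could inflate your result. Run antigen-free placebo and unstressed vaccine with and without it. If placebo signal falls, try an identically formulated, unopened 4 °C reference, requiring 80–120% recovery and at most 20% relative standard deviation.

Once that passes, you can safely report potency "relative to refrigerated vials." Claiming "no antigen was lost" goes too far, since damage in that reference stays hidden. Run the check before writing either.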